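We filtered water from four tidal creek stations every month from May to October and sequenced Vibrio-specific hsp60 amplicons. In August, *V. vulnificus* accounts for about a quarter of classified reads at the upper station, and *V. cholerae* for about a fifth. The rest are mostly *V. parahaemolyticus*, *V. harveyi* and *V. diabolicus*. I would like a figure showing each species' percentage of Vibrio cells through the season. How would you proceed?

First, mark the *V. vulnificus* and *V. cholerae* percentages as likely overestimates. At read shares like yours, expect something near twofold inflation, or less where efficient amplifiers dominate. Each has hsp60 on both chromosomes, though primer affinity may matter too, so dividing by two will not calibrate them. Meanwhile, *V. diabolicus* could be several times commoner than it looks. These expectations rest on one primer pair, and yours could behave differently, even in direction.

To plot cells, do the following:

1. Combine counted cells of your five species in equal and unequal proportions, and process them like creek samples, including extraction.
2. Classify against genome-derived references containing both copies. Start by requiring 90% identity to Vibrio, and sum copies within species.
3. Obtain e = read share / cell share from the equal mixture.
4. Convert each creek read share r with p_i = (r_i/e_i) / Σ(r_j/e_j).
5. Confirm that this recovers the unequal mixtures, and let the leftover errors guide your error bars.

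Until then, label the axis "percentage of reads" and state the probable direction of error in the caption.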